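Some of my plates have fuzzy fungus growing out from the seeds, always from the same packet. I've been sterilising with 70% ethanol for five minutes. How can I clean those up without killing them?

The fungus is probably in or under that packet's seed coats, and ethanol alone is poor at killing spores. I'd switch to bleach and shorten the ethanol step, since longer exposure mostly costs you germination. Assuming these are Arabidopsis or similarly small seeds:

- Pick out any chaff and shrivelled seed, then put about 20 µl of seed in a 1.5 ml tube.
- Add 1 ml of 70% ethanol for one minute and remove it.
- Add 1 ml of household bleach diluted to about 1.5 to 2% sodium hypochlorite, with 0.05% Tween 20 or Triton X-100. Use a recently opened bottle, as bleach weakens with age.
- Mix for eight to ten minutes, making sure no seeds sit dry in the lid.
- Rinse five times with sterile water in the hood, sow, and stratify for two to four days at 4 °C.

Try a small batch first, alongside a clean packet and an unsown plate. That shows whether the treatment is too harsh and whether any contamination is coming from elsewhere. Space the seeds well over several plates and leave out sucrose if you can, so one bad seed doesn't spoil the lot.

If fungus still appears, soak the seeds in sterile water at room temperature for several hours before bleaching, because hydrated, germinating spores are easier to kill. Adding Plant Preservative Mixture to the medium at about 0.1% can also help, though it may slow growth, so keep it for rescuing the line. Chlorine gas is convenient for many lines at once, but is unlikely to beat liquid bleach on a badly infected lot.

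If the infection is internal, no surface treatment will clear it completely. Move clean seedlings to a fresh plate as soon as they germinate, grow them on in soil, and collect new seed. Harvest it fully dry and store it with desiccant, since damp seed is the usual start of this problem.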